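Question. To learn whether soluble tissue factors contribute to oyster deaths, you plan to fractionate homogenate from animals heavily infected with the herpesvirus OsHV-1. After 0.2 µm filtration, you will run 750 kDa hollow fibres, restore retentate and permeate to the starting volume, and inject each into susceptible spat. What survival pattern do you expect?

Model answer. The design splits a potent material and scores an outcome that cannot exceed totality. When a minor share reaches that limit, very unequal fractions look alike. Weakened bacteria can likewise kill flies as fast as normal ones, probably because either is overwhelming.

Here, any escaping virus is the minor share. Both groups may well die at similar rates, inviting a false claim of a soluble killer.

Despite the virion's size, 750 kDa fibres can transmit about 5% of OsHV-1, and this twentyfold smaller dose can match the whole inoculum, probably because it remains saturating. Use 500 kDa, the largest cutoff that limited evidence links to a nonlethal permeate. Quantify each fraction by qPCR, include feed and seawater groups, and regard positive permeate as infectious until oyster survival indicates otherwise.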